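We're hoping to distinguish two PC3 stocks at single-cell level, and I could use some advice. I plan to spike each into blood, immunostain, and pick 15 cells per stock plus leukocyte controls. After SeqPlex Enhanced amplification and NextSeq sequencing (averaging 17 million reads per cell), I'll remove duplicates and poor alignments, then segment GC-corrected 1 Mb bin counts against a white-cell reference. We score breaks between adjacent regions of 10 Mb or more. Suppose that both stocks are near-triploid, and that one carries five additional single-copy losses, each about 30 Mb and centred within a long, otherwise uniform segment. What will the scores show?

The first consideration is whether counting noise could hide or invent breaks. Seventeen million reads across about 3,000 bins gives roughly 5,700 reads per bin. Even if filtering left only a fifth, Poisson noise would be about 3% per bin. Losing one copy from three lowers the signal by 33%, a log2 ratio of about −0.58, across 30 consecutive bins. Depth is therefore ample.

Uneven amplification will contribute more noise than read counting. However, even a rough 20–30% scatter per bin averages to about 4–5% over 30 bins, somewhat more if neighbours are correlated. GC correction and the white-cell reference remove much of the reproducible bias, and the leukocyte controls will reveal false breaks or a poor amplification batch.

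Each loss is interstitial and comfortably exceeds the 10 Mb limit, with long flanks on both sides, so each contributes two scorable breaks. The stock carrying the five losses should therefore score about ten more breaks per cell, on top of the shared PC3 baseline, while leukocytes should score near zero. Individual cells will vary, but 15 per stock should show the shift, and the recurring positions of the five losses will identify the stock more specifically than the total score.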